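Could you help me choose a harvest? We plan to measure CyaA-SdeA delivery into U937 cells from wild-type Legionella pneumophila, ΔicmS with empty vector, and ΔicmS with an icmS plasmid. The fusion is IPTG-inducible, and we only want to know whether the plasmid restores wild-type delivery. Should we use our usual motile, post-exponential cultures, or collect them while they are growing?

You are using a deletion, and removing one component can disable others that rely on it, so that one function gets blamed for several losses. The S94A mutation in the gene regulator YAP, for example, is meant to disconnect its partner TEAD but also loosens its association with SRF.

Your empty-vector strain will have a second defect too. On entering stationary phase, ΔicmS cells degrade the coupling protein DotL, lowering export generally. Anyone asking whether SdeA itself needs the adaptor should therefore induce early and harvest in late exponential phase.

That misleads only when you assign the defect to a particular function, however, and you are asking whether the plasmid repairs it. Both losses follow from missing IcmS, and a fully working copy corrects both. Use your usual motile cultures, infect with equal numbers, and compare the complemented strain's cAMP with the wild type's.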